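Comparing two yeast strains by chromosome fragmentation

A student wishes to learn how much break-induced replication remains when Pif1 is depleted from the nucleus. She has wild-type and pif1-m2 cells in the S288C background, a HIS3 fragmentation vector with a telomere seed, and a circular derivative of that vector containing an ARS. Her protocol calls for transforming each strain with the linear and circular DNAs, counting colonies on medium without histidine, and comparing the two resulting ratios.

Colonies arise from linear DNA through uptake and repair, and from circular DNA through uptake and plasmid maintenance. Their ratio isolates repair only if both strains tolerate the circle similarly. In pif1-m2, a seed-bearing circle can yield nothing, and any shortfall exaggerates repair. Evidence comes from a single vector, so she should pilot hers beside a seed-free HIS3 CEN/ARS plasmid.

Using equal DNA amounts and the same competent preparation, she should divide linear-vector colonies by seed-free colonies, each corrected for the fraction plated. Wild type needs the same treatment, since ratios based on different controls are not comparable.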